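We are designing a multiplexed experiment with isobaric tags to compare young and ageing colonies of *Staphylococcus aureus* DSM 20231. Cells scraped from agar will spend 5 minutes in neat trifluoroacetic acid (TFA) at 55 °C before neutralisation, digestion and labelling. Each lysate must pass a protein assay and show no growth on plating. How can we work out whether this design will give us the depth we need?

Work backwards from the final table.

1. A protein ratio is calculated from the reporter signals of identified peptides. Depth therefore depends on peptide identifications.
2. An identification requires extraction, digestion and detection all to succeed.
3. Plating measures survival, and a protein assay estimates bulk concentration. Neither follows the sample through that chain, so passing both cannot establish depth.
4. For this strain on agar, TFA leaves no detectable colonies and fairly ordinary protein readings, yet N(TFA) ≈ N(bead-beating)/3, where N counts identified peptides. Which stage causes the loss is unknown.
5. Normalising channels only rescales what was measured, so the preparation has to change.

Suspend PBS-washed cells, equivalent to 2 mL at OD600 = 1, in 500 µL of 2% SDS and heat at 95 °C for 10 minutes. Beat with 0.1 mm silica beads at 6.5 m/s for three 45-second cycles, resting for 90 seconds between them. Clear at 10,000 × g for 5 minutes and confirm inactivation by plating. Digest the supernatant's protein on magnetic SP3 beads, desalt, and label those peptides.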